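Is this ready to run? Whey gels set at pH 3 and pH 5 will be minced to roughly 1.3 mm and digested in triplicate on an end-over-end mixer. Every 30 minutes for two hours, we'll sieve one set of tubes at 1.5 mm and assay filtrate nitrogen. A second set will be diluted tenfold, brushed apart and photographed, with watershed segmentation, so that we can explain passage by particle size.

Three of your steps, the dilution, the brushing and the watershed, exist to turn touching objects into separate ones. That helps when contact is accidental. When contact is a real attachment, it erases information, because a sieve stops an attached group just as it stops one big piece.

The attachments to expect are in the pH 3 gel, which is sticky. With this mixing, only about four fifths passes at intermediate times, probably because of clumping, although all the pH 5 gel does. Your images would predict too much passage, and you could misread the late clearance as proteolysis when it might be clumps loosening.

So add one photograph before you start separating anything. Empty each imaging tube gently into a wide dish and capture the digesta immediately, as they are. Tilt the dish to learn which neighbours are joined. Switch watershed off for these pictures, and report the proportion of total area in objects over 1.5 mm. Then carry on with your dispersed photograph of the same material. Paired imaging hasn't been tested, so rehearse it at one time point, with pH 5 as your reference for chance overlap.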